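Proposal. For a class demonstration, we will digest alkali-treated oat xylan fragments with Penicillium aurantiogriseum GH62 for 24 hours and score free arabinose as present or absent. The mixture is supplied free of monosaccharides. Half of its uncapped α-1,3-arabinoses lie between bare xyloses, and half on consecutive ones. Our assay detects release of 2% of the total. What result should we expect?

Review. Contaminating sugar is the obvious worry, but the starting mixture contains no monosaccharides.

You are using one selective reagent on several forms, which can leave some unseen, much as an antibody against the fly protein Mmp1 misses one splice form. GH62 can likewise skip arabinose beside another substituted xylose, although GH51 removes it. Laboratories differ on this, so check it if you ever need a quantitative yield.

To spoil a yes-or-no result, however, nearly all the arabinose would have to resist. Half of yours is isolated, a form this enzyme cleaves, and that is twenty-five times your detection limit. Expect a clear positive, and proceed with GH62 alone.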